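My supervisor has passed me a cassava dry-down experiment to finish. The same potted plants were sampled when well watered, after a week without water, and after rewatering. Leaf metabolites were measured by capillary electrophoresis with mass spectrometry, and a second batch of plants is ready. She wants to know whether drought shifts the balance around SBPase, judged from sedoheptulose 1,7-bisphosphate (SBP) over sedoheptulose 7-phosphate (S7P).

The natural first move is to divide each plant's ratio by its own starting value and trust any bias to cancel. But that only removes a constant multiplier. Something like half of cassava's SBP signal can be inert material, either SBP outside the cycle or a compound mistaken for it. If that background stayed fixed, a doubling of active SBP would look like a 50% rise. If drought changed it, I could see an effect that wasn't photosynthetic at all. Neither electrophoresis nor standards can separate two pools of one molecule.

Its response to drought is unknown, so I'll use the second batch to measure it at all three stages. Leaves will get ambient-concentration ¹³CO₂ in humidified air at their usual light and temperature, with unshaded freeze-clamping from ten seconds out to an hour, plus unfed controls.

Once I've removed natural ¹³C and confirmed a plateau with S7P well labelled, I'll multiply each metabolite by its fraction of labelled molecules, 1 − m₀, and rebuild the ratios. I'll report both versions, since the adjustment assumes that all active molecules label and no others do.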